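A microbiologist who sees Cryptococcus growing happily through a drug will assume that the drug has failed. Yet a compound that blocks unsaturated fatty acid synthesis can do nothing in room air and still inhibit this fungus at the carbon dioxide level of tissue, possibly because the gas alters its membranes.

Now consider a protein engineer comparing fluorescent calcium sensors. Two variants look much the same in a simple buffer. Cells, however, contain magnesium, which raises the background glow of some variants more than others, and there one may far outperform its rival. Both researchers have left out a challenge, and lost a real difference with it.

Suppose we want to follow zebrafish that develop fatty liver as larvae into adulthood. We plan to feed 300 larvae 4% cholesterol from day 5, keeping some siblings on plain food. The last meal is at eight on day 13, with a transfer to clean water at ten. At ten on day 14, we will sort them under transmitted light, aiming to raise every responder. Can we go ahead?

Notice that we'd be rejecting animals for good after one fairly gentle test. Where susceptibility needs pressure to show itself, gentle tests make the susceptible look ordinary. Our briefly fasted larva is the plate in room air, or the sensor in simple buffer, and what it lacks is a longer spell without food. That may drive fat into the liver, though the mechanism is unproven. We could throw out about a quarter of the fish we want.

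No analogy will give you the timing, so learn it: fast these larvae for about 48 hours. One day barely improves on scoring them fed, while two days turn nearly all their livers opaque. Keep the day 13 transfer, give nothing on day 14 or the next morning, and sort at ten on day 15, checking that the equally fasted plain-fed siblings are still clear.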